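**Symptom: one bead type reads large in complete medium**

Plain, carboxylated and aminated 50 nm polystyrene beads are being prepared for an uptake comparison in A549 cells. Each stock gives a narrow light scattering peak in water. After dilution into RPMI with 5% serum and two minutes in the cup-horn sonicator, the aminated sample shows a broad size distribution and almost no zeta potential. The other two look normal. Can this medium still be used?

Probably, but check the sonication first. Settings that suit plain and carboxylated beads can aggregate aminated ones in serum-containing medium. With vortexing alone, they can start out mostly single despite losing their charge.

Split a fresh dilution, vortex one half and sonicate the other. Measure both immediately beside a medium blank. If only the sonicated half broadens, omit sonication and prepare these beads just before dosing, since they also cluster over hours. If both are poor, examine the medium, concentration and stock. The evidence is narrow, so recheck whenever conditions change.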